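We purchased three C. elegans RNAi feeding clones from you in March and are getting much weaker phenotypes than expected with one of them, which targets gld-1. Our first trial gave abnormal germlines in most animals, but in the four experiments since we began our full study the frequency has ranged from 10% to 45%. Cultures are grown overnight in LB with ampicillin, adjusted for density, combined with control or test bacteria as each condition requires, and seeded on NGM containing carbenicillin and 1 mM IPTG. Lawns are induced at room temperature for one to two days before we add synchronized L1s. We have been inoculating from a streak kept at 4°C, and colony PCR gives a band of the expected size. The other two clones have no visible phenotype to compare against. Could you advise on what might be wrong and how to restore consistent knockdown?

The likeliest cause is dilution of the gld-1 bacteria by the control or test bacteria, particularly if your first trial used the clone alone. Mixing lowers the dose, and a second dsRNA can compete for the RNAi machinery. A clone that affects most animals undiluted may be only just above the phenotype's threshold. Even a 1:1 mix can then remove most of the effect, and small changes in lawn composition produce large swings. Steepness varies by clone, so it needs checking for gld-1.

We suggest addressing these in order:

1. Raise the gld-1 fraction. Try 100, 90, 75, 67 and 50% with empty-vector HT115, mixing just before seeding, and choose a fraction comfortably above any drop. Keep the chosen fraction identical across conditions, and use an unrelated dsRNA such as gfp in the study control to match competition, provided your worms carry no GFP reporter.
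2. Replace the refrigerated streak. Stored colonies can lose activity while remaining PCR positive, since PCR does not measure dsRNA production. Restreak from frozen stock every week or two on ampicillin and tetracycline, then grow for no more than 16 hours in 50 to 100 µg/ml carbenicillin without tetracycline.
3. Standardize induction. Use fresh IPTG, plates under two weeks old and a fixed 24-hour induction, which also limits drift in the ratio. Keep worms well fed at 20°C and score at the same adult age.

One experiment should separate these. Compare old and fresh streaks, each undiluted and at your current ratio, on fresh plates, scoring about 50 animals per condition. If both work only undiluted, mixing is responsible. If only the fresh streak works, it was storage, and if everything recovers, the plates or induction were the likely problem. If all remain weak, sequence the insert and retransform into fresh HT115(DE3), or contact us with your order details about a replacement.

If no ratio leaves room for enough test bacteria, putting both fragments in one vector ensures they are delivered together. A sensitized strain such as rrf-3 is another option, though it has reduced fertility, especially at 25°C.

Your other two clones are being diluted as well, so check their knockdown by RT-qPCR at the final ratio, using primers outside the cloned fragments, before trusting negative results.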